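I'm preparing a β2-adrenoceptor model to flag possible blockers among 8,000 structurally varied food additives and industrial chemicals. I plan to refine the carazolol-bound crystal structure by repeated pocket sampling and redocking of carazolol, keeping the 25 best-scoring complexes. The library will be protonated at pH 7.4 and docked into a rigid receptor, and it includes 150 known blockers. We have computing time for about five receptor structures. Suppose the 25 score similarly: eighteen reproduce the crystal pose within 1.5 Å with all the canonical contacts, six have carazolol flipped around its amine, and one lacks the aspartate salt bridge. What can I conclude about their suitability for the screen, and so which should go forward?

The starting structure already has a pocket shaped around carazolol. Its inactive state suits a search for blockers, and protonation at pH 7.4 should give typical blockers the charged amine that pairs with Asp113. Neither choice worries me much.

Repeated sampling and redocking then adjusts that pocket around the same ligand, and selection retains whatever scores carazolol well. The eighteen crystal-like complexes show that these pockets accommodate carazolol correctly. Their similar scores say little about recognizing other scaffolds or rejecting nonbinders, and some may be almost identical.

At the next step, carazolol is removed. Only the receptor coordinates enter the screen, so the flipped poses and the missing salt bridge are discarded with the ligand. What survives is the arrangement of side chains. A pocket that held a flipped ligand might be distorted, or might have useful room for a different blocker. Even the lost salt bridge disqualifies a receptor only if the aspartate has become unavailable. Conversely, a perfect carazolol pocket may be too closely fitted for other compounds under rigid docking.

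The library then becomes a ranked list, whose value depends on blockers rising above other chemicals. The 150 known blockers allow that property to be measured directly. Docking everything into all 25 would take 200,000 runs against a budget near 40,000. However, 30 varied blockers and 270 decoys across all 25 would take 7,500, about the cost of one full screen. The decoys need similar size and charge, or merely favouring cations would look like success.

I would treat all 25 as candidates of unproven suitability, run that small benchmark, and take forward the four that together recover blockers best near the top of the ranking, whatever their carazolol pose. That keeps the total within budget. My one check would be recovery of the other 120 blockers in the full screen, keeping some scaffolds entirely out of the selection set. I am confident that pose reproduction alone cannot identify the best screening structures, but cannot predict which group will supply the winners.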